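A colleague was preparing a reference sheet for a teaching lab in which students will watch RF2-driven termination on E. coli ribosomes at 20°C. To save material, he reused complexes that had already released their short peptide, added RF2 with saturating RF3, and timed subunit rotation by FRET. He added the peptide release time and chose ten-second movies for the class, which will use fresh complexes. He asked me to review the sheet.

The rehearsal needs repeating with fresh complexes, because ten-second movies may miss most of the rotations. After a real termination event, ribosomes appear to need a slow activation before they can rotate. Reused ribosomes have already completed it. Adding the brief release time does not restore the missing wait, and saturating RF3 does not shorten it.

With RF1 and very short peptides, the wait is around 30 s at 20°C. The figure for RF2 is roughly 12 s, but it is poorly constrained, so he should measure his own.

He should add RF2 and saturating RF3 to ribosomes bearing peptidyl-tRNA, omit recycling factor, and record for six minutes at 10 frames per second with dyes lasting near 300 s. Only each ribosome's first binding should contribute to the termination time on the sheet. As a check, active RF2 divided by the initial bulk release rate, with complexes in excess, should give a similar time. The classroom stages also need temperature control, since with RF1 activation speeds up nearly fortyfold between 20°C and 30°C.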